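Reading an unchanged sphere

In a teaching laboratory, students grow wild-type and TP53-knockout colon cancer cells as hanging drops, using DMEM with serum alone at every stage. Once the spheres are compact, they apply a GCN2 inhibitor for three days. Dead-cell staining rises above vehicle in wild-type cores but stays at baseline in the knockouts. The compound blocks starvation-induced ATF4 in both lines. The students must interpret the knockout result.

Report that the knockouts escaped killing under these conditions. Y-27632 can conceal core death from GCN2 inhibition, so negatives obtained in its presence need repeating with and without it. These drops were grown in only DMEM and serum, and the straightforward reading stands.

Compact spheres can respond without imposed starvation, but apparently need functional TP53. The ATF4 result already establishes drug activity, whereas glutamine restriction is exploratory and may reveal either killing or protection. Outcomes vary among laboratories, so check that the genotype difference holds across the class before generalising.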